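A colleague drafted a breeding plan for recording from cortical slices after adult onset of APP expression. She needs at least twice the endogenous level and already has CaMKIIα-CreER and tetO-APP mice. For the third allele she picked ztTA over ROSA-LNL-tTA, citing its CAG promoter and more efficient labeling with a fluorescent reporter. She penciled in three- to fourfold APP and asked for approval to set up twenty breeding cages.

Start with ROSA-LNL-tTA, and hold off on the twenty cages. With neuronal CreER and tetO-APP, expect it to give two to three times endogenous APP, whereas ztTA may add nothing detectable. Promoter strength and reporter performance cannot guarantee that every step works in a new cross. The evidence is limited and the cause unknown, so first blot about four induced triples with human-specific 6E10, alongside untreated triples, nontransgenic mice and a positive lysate. Expand once human APP appears and a total APP blot confirms the level she needs.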